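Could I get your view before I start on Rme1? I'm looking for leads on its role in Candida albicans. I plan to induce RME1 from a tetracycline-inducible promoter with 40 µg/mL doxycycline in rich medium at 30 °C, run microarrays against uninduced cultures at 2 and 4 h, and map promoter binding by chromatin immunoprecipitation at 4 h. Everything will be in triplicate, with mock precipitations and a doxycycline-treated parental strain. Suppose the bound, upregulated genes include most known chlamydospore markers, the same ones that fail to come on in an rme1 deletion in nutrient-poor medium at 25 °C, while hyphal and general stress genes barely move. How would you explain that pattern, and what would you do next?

Binding plus induction within a few hours suggests direct activation, and your mock precipitations and treated parental strain cover background and doxycycline effects. I do wonder about forcing expression in rich medium, since an abundant transcription factor can occupy promoters it normally ignores. But if that explained the chlamydospore markers, deleting RME1 should leave their normal induction intact. Instead, those same genes fail to come on without it, under conditions that favour chlamydospores and with no overexpression involved. The quiet hyphal and stress genes also argue against a general disturbance. So I don't think an artefact explains this.

My reading is that Rme1 directly activates the chlamydospore programme, being needed for those genes under inducing conditions and sufficient to switch them on in rich medium. Next, I'd score chlamydospore formation by microscopy in wild-type, deletion and complemented strains on cornmeal-Tween agar at 25 °C, and see whether longer induction produces chlamydospores in rich medium. Then I'd delete the strongest bound, induced targets to find which ones build the spore.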